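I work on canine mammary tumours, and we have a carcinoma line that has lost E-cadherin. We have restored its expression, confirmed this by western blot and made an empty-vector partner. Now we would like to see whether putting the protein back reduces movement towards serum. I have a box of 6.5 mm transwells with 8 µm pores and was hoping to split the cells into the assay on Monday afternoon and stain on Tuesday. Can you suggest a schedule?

A quick Monday-to-Tuesday run could tell you that restored E-cadherin does nothing even if it holds these cells back well. Splitting pulls the cells apart, and with serum already below, they can enter the pores before attaching to one another. Your restored line would then behave like its empty-vector partner. The schedule must let a crowded layer form junctions before any attractant appears.

1. Pilot a few densities and settling times with the restored line. Choose conditions that leave it viable, with E-cadherin at cell borders. A western blot cannot show you this.
2. On Monday evening, detach both lines, wash out the serum and suspend them in serum-free medium. Leave out insulin and IGF1, since these can suppress junction formation.
3. Unless the pilot suggests otherwise, load 40,000 cells in 150 µL per insert. That is about 120,000 cells/cm² multiplied by 0.33 cm².
4. Add 600 µL of serum-free medium below and incubate for 12 hours. The cells starve and build contacts in the place where they will be tested.
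5. On Tuesday morning, fix spare inserts to confirm junctions and measure overnight crossing. Move the others, undisturbed, over 10% serum, leaving the upper medium serum-free.
6. Fix after about 6 hours if the line is fast, or 10–24 hours if it is slow. Within each experiment, divide the empty-vector count by the restored count. A ratio reproducibly above one indicates restraint.

Follow up by running both lines at high and low density, with and without settling, keeping total starvation equal. If contacts are responsible, the restored cells should lose much of their restraint when sparse or freshly plated.

The evidence for this design comes from NECTIN1 in melanoma, and dog mammary cells may not form junctions when starved. That is why the pilot comes first, and why equal counts mean little without border staining.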